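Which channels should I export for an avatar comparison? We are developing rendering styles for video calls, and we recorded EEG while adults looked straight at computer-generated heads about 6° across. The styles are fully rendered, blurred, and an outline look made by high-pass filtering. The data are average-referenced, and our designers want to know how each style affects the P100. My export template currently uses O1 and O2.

**Best answer:** Plan to export PO7 and PO8 for all three styles. Fine detail evokes an early occipital negativity, which is probably why small, central high-pass faces can dip below zero at O1, O2 and Oz just when you expect a P100. Your template could then report a rebound as the outline style's peak.

This has not appeared consistently across labs, and avatars may behave differently from photographs, so look first. Draw a separate grand average for each style at those five channels, plus scalp maps around 100 ms. Combining styles lets two positive responses bury a negative one. A channel qualifies only if all three show a positive peak, however attractive its style difference looks.

Next, search a shared 60 to 140 ms window for each person's highest local maximum, by style and channel, saving its height and time. Assume no ranking on either measure, since reports conflict. If picks pile up at 140 ms, lengthen the window for every style. Flag missing peaks, verify that the rest come before the N170, and run a repeated-measures analysis of style by hemisphere.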